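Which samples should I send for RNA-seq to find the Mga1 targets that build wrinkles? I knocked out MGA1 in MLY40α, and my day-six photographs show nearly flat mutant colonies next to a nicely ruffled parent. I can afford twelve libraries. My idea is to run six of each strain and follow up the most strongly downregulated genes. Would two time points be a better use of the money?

Remake the knockout in a parent with sequence-verified intact RIM15, such as MLY41a, before buying any libraries. MLY40α carries the nonsense allele RIM15 1216G>T, so your flat strain should be treated as a double mutant. The stop hardly shows by itself, and mga1Δ alone does little, but together they remove much of the ruffling. Your proposed contrast would describe losing Mga1 from cells already defective in Rim15, however many replicates you ran.

To find expression changes that accompany flattening, cross the new knockout to a MATα rim15Δ with a different marker. Dissect tetrads and keep MATa segregants, because MATα colonies in this lineage are somewhat plainer regardless of RIM15. Grow wild type, both singles and the double together on yeast extract and peptone agar with 0.5% glucose, and score them blind on day six.

Then spend your twelve libraries on three segregants per genotype, fitting expression as MGA1 + RIM15 + their interaction. The known synergy rests on qualitative colony scores, so whether it extends to any transcript is something your experiment must establish.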